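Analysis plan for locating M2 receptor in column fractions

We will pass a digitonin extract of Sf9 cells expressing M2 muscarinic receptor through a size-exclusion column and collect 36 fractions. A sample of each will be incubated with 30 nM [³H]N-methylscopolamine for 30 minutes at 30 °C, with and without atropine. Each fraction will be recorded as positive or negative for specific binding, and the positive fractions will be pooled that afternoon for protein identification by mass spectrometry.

The natural first choice is a short incubation followed by comparison with an atropine blank, and we will use exactly that. Timing matters in this preparation when an affinity, capacity, or equilibrium level is wanted, because binding peaks at around 20 minutes and later settles lower. Our only output is whether a fraction contains specific binding. Binding near the peak is still specific binding, so 30 minutes answers the question.

1. We will keep the fractions on ice and take four equal samples from each. Two will receive radioligand alone, and two will receive radioligand with 10 µM atropine.
2. The column load will serve as the positive control and running buffer as the negative control. Buffer will be assayed in eight complete sets to estimate background scatter.
3. All tubes will spend 30 minutes at 30 °C. We will then remove free ligand on small desalting columns and count the eluates for equal times.
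4. For each fraction and control, the signal will be the mean count without atropine minus the mean count with atropine.
5. The threshold will be the mean buffer signal plus three standard deviations of the buffer signals. The run will be accepted if the column load clearly exceeds it.
6. A fraction will be scored positive if its signal exceeds the threshold and both of its radioligand-only tubes read higher than both of its atropine tubes. All others will be scored negative.
7. We will mark the scores against elution volume on the absorbance trace and file the raw counts with them.

The report will list the fractions in which specific binding was detected. Those fractions will be pooled the same afternoon and prepared for mass spectrometry.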